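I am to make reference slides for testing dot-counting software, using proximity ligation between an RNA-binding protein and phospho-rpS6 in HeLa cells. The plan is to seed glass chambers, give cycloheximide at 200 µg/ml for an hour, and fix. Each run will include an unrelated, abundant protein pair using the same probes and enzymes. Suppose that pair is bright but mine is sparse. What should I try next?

Most people would blame the ligase or polymerase, but a bright control pair would clear both.

What bothers me is the long treatment while the cells can still respond. Cells adjust quickly to whatever we do to them, so a step intended to keep them steady can move them into another state. I remember that merely washing APOE3 astrocytes into serum-free saline enlarges their calcium responses within minutes, probably through loss of lipoproteins.

My equivalent of that wash is the inhibitor. The astrocytes can't tell me the direction, but in HeLa cells this exposure is known to be capable of sharply lowering the dots. I could end up discarding a good antibody pair.

Switching to emetine is tempting because its block is irreversible. Yet holding ribosomes on mRNA does not ensure that their partners remain. Emetine also reduces the signal, and both treatments bring eIF2α phosphorylation, the mark of arrested initiation. They probably change the very state I want.

I'll go gentler, with cycloheximide at 100 µg/ml for 15 minutes at 37 °C and prompt fixation, beside a vehicle-only chamber. Parallel cultures will be blotted for phosphorylated and total eIF2α. I expect roughly the vehicle count, with no bonus. If dots fall or phosphorylation rises, I'll reduce the exposure or leave the drug out.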